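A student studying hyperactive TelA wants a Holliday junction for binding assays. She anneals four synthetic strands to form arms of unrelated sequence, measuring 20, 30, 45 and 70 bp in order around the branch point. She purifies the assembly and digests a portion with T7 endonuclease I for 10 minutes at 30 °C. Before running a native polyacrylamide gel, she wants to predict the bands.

**1. Which cleavage model should she use, and why?**

She should use the standard model, in which two opposing strands are cut and each product retains two arms. Mostly single arms are expected when hyperactive TelA has formed the junction at a perfect inverted repeat, and they can persist when only the repeat's centre is made asymmetric. Her junction was annealed with four unrelated arms, so it is an ordinary asymmetric junction. Its intended use with TelA has no bearing on this digest.

**2. What sizes should she expect?**

She should add the lengths of neighbouring arms. Cleavage along one axis gives 20 + 30 = 50 bp and 45 + 70 = 115 bp. Cleavage along the other gives 30 + 45 = 75 bp and 70 + 20 = 90 bp. Each pair totals 165 bp, although the pairs need not be equally abundant.

**3. What would support correct assembly?**

An undigested sample should run as a slow band, and the nuclease should convert it into one or both predicted pairs. She can then proceed to her binding assays.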